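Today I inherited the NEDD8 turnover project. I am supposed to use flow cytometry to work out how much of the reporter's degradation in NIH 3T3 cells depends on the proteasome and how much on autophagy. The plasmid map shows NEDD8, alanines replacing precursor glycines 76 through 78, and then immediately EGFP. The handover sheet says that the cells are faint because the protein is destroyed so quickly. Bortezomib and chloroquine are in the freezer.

Fast destruction would make them faint, but so would this junction. NEDD8 butted against EGFP's N-terminus suppresses most fluorescence in mammalian cells. If I simply add the drugs, protein could pile up unseen and I might dismiss a real pathway.

So my first job is cloning in an eight-residue linker, keeping the alanines. That ought to give me a bright reporter that still disappears quickly, though the evidence is too narrow for me to assume it.

I need to know the light per unit of protein in these cells. I'll inhibit ubiquitin E1 with 10 µM MLN7243 for three hours and divide each treated and untreated sample between the cytometer and a linear-range GFP blot. My measure will be the change in mean fluorescence over the change in the 36 kDa band, and I'll watch for free GFP at 28 kDa. A dependable destabilized GFP goes on the same gel. If mine comes out severalfold lower, I'll switch linkers or quantify by blot.

Once a cycloheximide chase confirms fast turnover, I can start the drugs, saving lysates to check anything flow calls negative.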